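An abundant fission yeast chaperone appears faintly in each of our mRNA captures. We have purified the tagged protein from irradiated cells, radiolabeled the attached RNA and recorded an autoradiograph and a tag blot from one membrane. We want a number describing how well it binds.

Usually one measures label at the predicted mass, which misses minor forms migrating elsewhere. Each species gives background-subtracted radioactivity R ∝ T × c × e, where T is its unsaturated tag signal, c its crosslinked fraction and e its labeling efficiency. Therefore, match every radioactive band to a tag band before blaming contaminants, and calculate R/T separately. Because e can be small, a blank main band may still bind. Fragments satisfy this equation too, and appear without UV, so before claiming a subpopulation, exclude cleavage after lysis using lysate incubation and protease inhibitors, particularly for faster bands.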